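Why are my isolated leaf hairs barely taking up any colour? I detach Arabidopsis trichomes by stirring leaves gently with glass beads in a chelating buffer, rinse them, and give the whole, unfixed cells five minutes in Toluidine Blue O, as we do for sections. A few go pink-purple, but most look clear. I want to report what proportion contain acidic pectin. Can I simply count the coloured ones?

Best answer: Stain for about an hour before counting, or you could miss most of the positives. Uptake depends on how the trichomes were detached. Five minutes suits vortexed cells, probably because injury lets dye in, although that explanation is unproven. Gently stirred cells mostly stay faint that early and turn pink-purple later, so their paleness does not show that pectin is missing. Use a closed tube in the dark at room temperature. An hour is only a starting point, so check that longer staining no longer raises the coloured proportion.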